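Why might a trusted recipe miss something real? UltraID, an enzyme that marks nearby proteins with biotin, works in cell lines after ten minutes with a little biotin. Primary T cells can show nothing until given much more for hours, possibly because their own enzymes consume it.

Stripes of a guidance protein pose a similar problem. A coating that repels one class of embryonic neuron leaves another evenly scattered, although that class collects on stronger stripes. Both recipes turn a difference in sensitivity into an apparent yes or no.

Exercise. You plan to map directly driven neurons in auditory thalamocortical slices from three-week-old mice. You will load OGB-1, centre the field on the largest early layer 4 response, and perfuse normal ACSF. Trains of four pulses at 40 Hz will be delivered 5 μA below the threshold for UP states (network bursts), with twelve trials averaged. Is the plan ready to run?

Solution. Look at what determines the stimulus. It is tied to one response, and anything less sensitive will fall beneath it. The network stands where the cell line and the repelled neurons stood, while direct spiking risks being overlooked. Expect a handful of inconsistent responders and an undercount.

That ordering has to be learned from the preparation, and its support is still modest: UP states often arise at lower currents than short-latency spikes, probably because a few excitable deep-layer cells can start them. Avoiding bursts therefore discards the cells you want. Whereas more biotin or protein can rescue the other assays, more current also brings network spikes that imaging cannot tell from direct ones.

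Revise the plan accordingly. Increase the current until consecutive trains evoke UP states. Switch to high-divalent ACSF, with 4 mM CaCl₂, 4.2 mM MgCl₂ and no phosphate or sulfate. If bursts persist, reduce the current and retest both solutions. Once they occur only in normal ACSF, and the early field potential matches in both, collect your twelve trials in high divalents.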